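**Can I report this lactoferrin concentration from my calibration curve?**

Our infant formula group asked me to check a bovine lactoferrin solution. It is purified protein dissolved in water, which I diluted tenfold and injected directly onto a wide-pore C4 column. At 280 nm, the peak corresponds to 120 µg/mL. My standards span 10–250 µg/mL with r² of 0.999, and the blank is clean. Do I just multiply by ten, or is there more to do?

**Best answer**

Yes, multiply by ten and report 1.2 mg/mL.

Calibration against pure standards can mislead when lactoferrin has to be extracted from a food and captured on heparin before injection. Some protein may stay with the food, while calcium and similar metals hinder capture. The standards escape those losses, so the sample reads low despite an excellent curve. That is when you need to measure spike recovery and, if it is poor, change the extraction buffer.

Your sample is purified protein in water, and it went straight into the instrument after dilution. There was no food residue to retain it and no affinity column for it to slip through. Sample and standards took the same route, your reading is within their range, and your r² exceeds the usual requirement of 0.995. Your ordinary check standard and replicate injection are enough.

If the group later sends finished formula, check recovery in that product. Experience differs between laboratories, particularly with partially hydrolysed formula, so someone else's success may not carry over.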